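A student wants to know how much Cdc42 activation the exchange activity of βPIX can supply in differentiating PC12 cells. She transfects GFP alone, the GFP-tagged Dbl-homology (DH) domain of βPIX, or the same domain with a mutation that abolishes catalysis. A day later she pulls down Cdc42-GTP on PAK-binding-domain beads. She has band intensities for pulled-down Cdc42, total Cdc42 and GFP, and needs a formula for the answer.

The natural first calculation is wild type minus mutant. To see what that measures, consider where the signal comes from.

Let R be pulled-down Cdc42 divided by total Cdc42. With GFP alone, free endogenous exchange factors (GEFs) sustain a basal level, B. Other Dbl-family GEF molecules are held inactive by non-muscle myosin II, which binds their DH domains. An excess of DH fragment can compete for myosin and apparently release them, adding activity D. This requires only binding, so the mutant can do it too. The wild type alone adds catalysis, C. As a rough additive model:

R(GFP) = B

R(dead) = B + D

R(wild type) = B + D + C

Subtracting the mutant cancels D, which may be most of the response. The procedure follows from this.

1. Match fragment expression so that D is comparable. Match growth factor exposure and harvest times too, since nerve growth factor briefly separates βPIX from myosin within about ten minutes.
2. Calculate R(fragment)/R(GFP) for both fragments. This is the essential comparison, and similar values above 1 suggest a noncatalytic effect.
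3. List the fragment's partners. Competing for a substrate or activator makes D negative, while competing for an inhibitor makes it positive.
4. Immunoprecipitate endogenous βPIX through an epitope outside the DH domain. Displacement predicts less myosin IIB per unit of βPIX.
5. Release GEFs independently with 50 µM blebbistatin for 30–60 minutes, measuring Rac1 as well as Cdc42.
6. Because active Cdc42 can itself break the complex, check whether displacement survives dominant negative PAK1 and whether depleting GEFs, possibly several, shrinks D.

Evidence for D is limited, results differ between labs, and other mechanisms remain possible, so measure it in your own cells. It may vanish where myosin holds little GEF, and full-length dead GEFs may inhibit instead.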